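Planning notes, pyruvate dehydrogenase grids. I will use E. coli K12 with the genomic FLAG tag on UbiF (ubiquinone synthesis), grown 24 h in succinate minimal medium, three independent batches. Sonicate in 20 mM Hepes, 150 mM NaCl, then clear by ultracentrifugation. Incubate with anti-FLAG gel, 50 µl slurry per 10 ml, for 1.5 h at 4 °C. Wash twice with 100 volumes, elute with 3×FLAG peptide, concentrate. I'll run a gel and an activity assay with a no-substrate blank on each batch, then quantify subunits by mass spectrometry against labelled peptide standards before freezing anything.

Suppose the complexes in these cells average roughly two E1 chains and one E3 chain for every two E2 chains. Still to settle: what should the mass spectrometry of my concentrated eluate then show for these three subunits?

If I am one of these complexes, I start as a core of 24 E2 chains carrying about 24 E1 and 12 E3 chains. Sonication drops me into dilute, near-neutral buffer with ordinary salt, which I tolerate well. At roughly 60S, I may pellet during a long ultracentrifugation, but I go down whole, so that mainly costs yield.

Next I spend ninety minutes with the resin. I carry no tag myself, so could I be captured only as part of a special UbiF-bound population? That would need both a stable association and a preference for an unusual subunit composition. I have no established partnership with UbiF, and as an abundant, multivalent particle I am more likely to stick to the antibody resin directly. Even capture through UbiF would not itself rearrange my subunits. An untagged strain would settle the route.

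The washes are my most dilute moment, and my E1 and E3 dimers are held noncovalently. To change the ratio substantially, I would have to shed something like half of them. However, they bind tightly, the washes are brief, and I normally survive much longer purifications as an active assembly. I might lose a little E3. Peptide elution is gentle, and the concentrator retains me before any freezing can do damage.

I therefore expect E1:E2:E3 near 2:2:1 in molar terms, or about 24:24:12 per core, with E3 perhaps slightly low. That will be a population average, with individual particles varying around it.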